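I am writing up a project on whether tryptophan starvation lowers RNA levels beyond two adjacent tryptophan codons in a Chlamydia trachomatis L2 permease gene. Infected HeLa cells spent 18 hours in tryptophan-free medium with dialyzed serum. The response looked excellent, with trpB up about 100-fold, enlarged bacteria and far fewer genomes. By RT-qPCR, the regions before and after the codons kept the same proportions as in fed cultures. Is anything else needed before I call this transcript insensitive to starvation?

Tryptophan-free medium can produce every sign you list while leaving even ytgCR, a responsive gene, without downstream transcript loss (polarity). Your markers therefore cannot validate this negative. Residual host tryptophan probably keeps enough tRNA charged, although that explanation is inferred.

1. Repeat with 120 µM indolmycin from 8 to 28 hours after infection to block tRNA charging. Use tryptophan-free medium, because tryptophan competes with the drug.
2. Run replete medium and tryptophan-free medium with vehicle alongside it. Confirm with interferon-gamma, titrated for your cells.
3. With primers of 95–105% efficiency flanking the codons, calculate 2^(Ct5′ − Ct3′) and compare conditions.
4. Require a positive control for polarity itself, such as ytgD:ytgA falling below its already low replete value. Measure within ytgCR too, since an operon can shift without a shift inside a gene.
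5. Check specificity with similarly spaced amplicons in groEL_1 and ompA.

The evidence for this treatment difference is limited to one gene, so let your controls decide. If ytgCR shifts and the permease does not, the negative is meaningful. For now, write only that no polarity was detected under medium-only limitation.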